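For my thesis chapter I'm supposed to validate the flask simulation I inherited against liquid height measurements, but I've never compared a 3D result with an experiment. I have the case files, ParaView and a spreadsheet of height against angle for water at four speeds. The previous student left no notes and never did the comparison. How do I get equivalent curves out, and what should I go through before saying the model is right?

You need the line where the simulated water surface meets the wall, plotted as height against angle. First check that the case matches the experiment in flask shape, fill volume, orbit diameter, speed and fluid properties. Slice through the axis to see that the rounded base meets the cone tangentially, as real glass does. Even a kink that shifts the wall by under a millimetre can lower the crest and tail by many millimetres, probably by disturbing the flow across it. Each speed needs its own run. Ask whoever took the measurements where zero height and angle were, and whether height was vertical or along the glass.

Assuming it's OpenFOAM, work on a copy and open an empty file named case.foam in ParaView. Load only the wall patch, apply Contour to alpha.water at 0.5, and use Save Data to export the points as CSV. With z vertical, calculate the angle as atan2(y, x), measuring x and y from the flask's own axis, which may move. Excel's ATAN2 takes x first. If a thin wall film gives a ragged or doubled line, sample a surface slightly inside the wall, and check that the offset barely affects the result.

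Use times after the curve repeats from one revolution to the next, often ten or more revolutions in. Match the direction of rotation and reference the angle to the shaker's position. If that wasn't recorded, align the crests and state that phase wasn't tested. Interpolate onto the measured angles, overlay the curves, and report crest height, trough height and RMS difference at each speed.

Before trusting the agreement, confirm that liquid volume stays constant to well within 1%, then repeat the fastest case on two finer meshes and with half the time step. Compare the remaining mismatch with those changes and the measurement uncertainty. A uniform offset suggests the height zero or fill, a sideways shift suggests the angle convention, and a wrong amplitude suggests the orbit or speed. A low crest and tail with a shoulder at the junction height suggests a kink. Its effect at your speeds is uncertain, so make the junction tangent and rerun one case before adjusting contact angle or surface tension, which usually matter little.

Start with one speed, and avoid tuning settings separately for each. If all four agree within uncertainty, you can say the model is validated for liquid height in water over that range. Mixing or power would need their own checks.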